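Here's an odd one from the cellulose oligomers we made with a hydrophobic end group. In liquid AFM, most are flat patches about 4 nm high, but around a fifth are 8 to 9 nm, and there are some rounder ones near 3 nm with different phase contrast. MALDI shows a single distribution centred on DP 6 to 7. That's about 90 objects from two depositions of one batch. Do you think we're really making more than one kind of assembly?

Probably not. My bet is one kind of lamella, sometimes stacked in pairs. A DP of 6 to 7 gives a chain about 3 to 3.6 nm long, so 4 nm fits one layer with its end group, and 8 to 9 nm fits two. MALDI supports this, although one chain population can still pack in different ways.

Look for 4 nm terraces or offset outlines on the tall patches, then deposit at a fivefold lower concentration. If the tall fraction drops, stacking is probably happening during deposition. If it persists and both layers always share an edge, you may have true bilayers held together by the end groups.

The round objects are less certain. They could be poorly ordered oligomer, residual enzyme if you used one, or nanobubbles if the support is graphite. Graphite can also give soft, round features from nitrophenyl-labelled oligomers that appear as rigid sheets on mica. Your end group may behave differently, so if you used graphite, dry the same batch onto freshly cleaved mica, rinse, rehydrate and see whether the round ones remain. Phase contrast alone won't identify them. Image a degassed buffer blank and a pelleted, washed sample, then lower the setpoint over a mixed field. Soft aggregates and bubbles should flatten more than crystals.

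For now, I'd report lamellae with about 20% at double height, state the support and preparation, and leave the round ones unassigned. If they survive washing and recur in a second batch, cryo-TEM is the best check that they exist in suspension.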